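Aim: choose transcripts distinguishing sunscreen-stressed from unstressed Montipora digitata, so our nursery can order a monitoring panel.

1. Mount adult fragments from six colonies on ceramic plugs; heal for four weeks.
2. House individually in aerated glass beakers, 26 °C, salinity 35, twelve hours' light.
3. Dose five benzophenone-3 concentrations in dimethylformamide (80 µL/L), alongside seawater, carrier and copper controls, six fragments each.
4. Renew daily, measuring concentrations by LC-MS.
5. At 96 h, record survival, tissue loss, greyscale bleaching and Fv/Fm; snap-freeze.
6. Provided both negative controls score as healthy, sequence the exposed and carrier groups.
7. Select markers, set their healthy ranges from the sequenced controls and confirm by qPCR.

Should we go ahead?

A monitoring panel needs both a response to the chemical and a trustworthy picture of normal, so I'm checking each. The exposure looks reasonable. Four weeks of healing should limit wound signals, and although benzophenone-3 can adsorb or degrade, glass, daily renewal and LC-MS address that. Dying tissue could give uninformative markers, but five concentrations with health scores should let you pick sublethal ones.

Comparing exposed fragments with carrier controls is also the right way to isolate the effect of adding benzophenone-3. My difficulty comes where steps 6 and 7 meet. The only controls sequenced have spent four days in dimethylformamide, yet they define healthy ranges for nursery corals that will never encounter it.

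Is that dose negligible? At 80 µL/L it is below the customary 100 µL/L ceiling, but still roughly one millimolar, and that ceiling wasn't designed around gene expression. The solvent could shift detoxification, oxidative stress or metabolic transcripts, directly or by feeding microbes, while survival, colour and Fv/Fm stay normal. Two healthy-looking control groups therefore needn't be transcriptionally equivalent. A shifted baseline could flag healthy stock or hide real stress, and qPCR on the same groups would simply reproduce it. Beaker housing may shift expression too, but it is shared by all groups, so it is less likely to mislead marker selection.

What remains untested is whether this species tolerates the dose at all. Principles can't settle that, but experimental testing of Montipora digitata indicates that it can eject its digestive filaments at this level of dimethylformamide while your listed scores stay normal. A stereomicroscope reveals it, though the threshold rests on thin evidence. You would risk choosing every marker in already stressed corals, and adding a seawater baseline wouldn't tell you how those markers respond to sunscreen alone.

I'd drop the solvent before starting, since benzophenone-3 is soluble enough to do without it. Stir excess solid in seawater in glass for at least 48 h at 26 °C, settle for an hour, and dilute the clear stock into your five treatments, verified by LC-MS as planned. Sequence these against the seawater controls, which then set the healthy ranges.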